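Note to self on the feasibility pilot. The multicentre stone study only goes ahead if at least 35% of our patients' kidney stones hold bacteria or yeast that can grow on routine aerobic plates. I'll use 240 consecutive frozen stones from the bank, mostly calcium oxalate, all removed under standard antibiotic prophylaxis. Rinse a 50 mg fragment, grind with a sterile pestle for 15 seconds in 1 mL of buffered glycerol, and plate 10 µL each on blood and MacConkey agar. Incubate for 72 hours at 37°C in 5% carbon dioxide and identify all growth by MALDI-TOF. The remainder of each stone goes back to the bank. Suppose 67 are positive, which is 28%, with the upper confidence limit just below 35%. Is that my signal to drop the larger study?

Your threshold is 84 of 240 stones, so you would be 17 short. The confidence limit deals with sampling error, but it assumes that the negatives are really negative, and misclassifying about one in ten of those 173 would close the gap.

Prophylaxis could suppress growth, but patients in the larger study would presumably receive it too. Missing anaerobes is irrelevant to a question about aerobic plates, and 72 hours on blood agar is adequate for the usual urinary bacteria and Candida. Contamination would inflate your figure, so it cannot explain a shortfall. Freezing may cost some viability, although these results cannot tell you how much.

What troubles me is how little of each stone reaches the agar. Each plate receives 1% of the suspension, and for organisms that MacConkey inhibits, only the blood plate counts. A fragment releasing 100 such viable organisms would give one colony on average and a blank plate about 37% of the time. That also assumes good release. Calcium oxalate is hard, and 15 seconds with a pestle may leave organisms locked in grit that settles before you pipette. Your criterion is whether stones hold anything culturable, whereas this method detects a fairly substantial, easily released load. I cannot say that enough sparsely colonised stones exist, but the pilot would not have excluded them, and the banked remainders let you find out.

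So no, I am confident that this result alone is too weak a reason to drop the study. Retest the negative stones by pulverising a fresh fragment completely and spreading the whole suspension, grit included, across the same media. Carry sterile blanks through the process so that contamination cannot rescue the project. Then apply your 35% rule to the combined result, and drop the study if it still falls short.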